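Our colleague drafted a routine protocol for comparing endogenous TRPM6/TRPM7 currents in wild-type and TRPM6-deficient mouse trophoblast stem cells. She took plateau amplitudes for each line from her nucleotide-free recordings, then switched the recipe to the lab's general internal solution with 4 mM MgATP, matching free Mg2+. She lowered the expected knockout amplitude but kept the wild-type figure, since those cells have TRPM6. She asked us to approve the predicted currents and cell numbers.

The wild-type prediction is about two and a half times too high. Keeping it assumes the MgATP insensitivity reported for overexpressed TRPM6/TRPM7 heteromers. In these cells, native TRPM6 merely moves the IC50 from about 1.5 mM to about 3.2 mM. The reason for the discrepancy is unresolved. Matching free Mg2+ was correct, but MgATP inhibits separately.

She should recalculate with I = I0/(1 + ([MgATP]/IC50)^h), where I0 is each line's own nucleotide-free amplitude. With an IC50 of 3.2 mM and h of 1.8, wild-type cells keep about 40% at 4 mM. Knockout cells will keep roughly 15% of an already smaller current.

If she only needs to supply kinases, 1–2 mM would preserve 70–90% of the wild-type current, although she must verify signalling with a positive control. If she wants cytosolic levels, she can keep 4 mM and accept smaller signals.

Either way, she should interleave nucleotide-free and candidate solutions, measuring at +80 mV at around 400 seconds. We can approve cell numbers once they rest on amplitudes and variances from the final solution.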